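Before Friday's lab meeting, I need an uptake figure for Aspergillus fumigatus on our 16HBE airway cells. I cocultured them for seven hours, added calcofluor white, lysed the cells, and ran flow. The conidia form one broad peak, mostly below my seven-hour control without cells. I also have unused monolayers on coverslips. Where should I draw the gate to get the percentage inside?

No gate on that peak will reliably give it. Conidia can become faint just from sharing a well with epithelium, so even your seven-hour control could inflate uptake severalfold.

Use the coverslips instead. Add prestained conidia, fix at seven hours, and label cell membranes with fluorescent wheat germ agglutinin (5 µg/mL for 30 minutes). Take top-to-bottom confocal z-stacks and examine 100–200 cell-associated conidia per coverslip in cross-section. Present the percentage lying completely inside the membrane outline, and call it preliminary until you have three independent experiments.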